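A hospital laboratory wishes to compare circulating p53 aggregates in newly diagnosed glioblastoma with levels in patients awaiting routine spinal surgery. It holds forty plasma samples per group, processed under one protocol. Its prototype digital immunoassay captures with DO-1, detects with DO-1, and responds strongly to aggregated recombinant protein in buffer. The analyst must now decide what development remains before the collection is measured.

The main remaining task is to establish that the antibodies discriminate between clinical samples. A sandwich built from one monoclonal rejects monomers but accepts any assembly with repeated epitopes. Because p53 naturally forms dimers and tetramers, this probably accounts for the high signal such assays give in control plasma.

A better design divides the work. DO-1 captures p53 in any conformation, while biotinylated PAb240 reports only molecules that have unfolded.

To choose between the designs, assay a minimum of ten samples from each group with both detectors, holding other conditions constant. Plot individual readings beside the blank and calculate the area under each ROC curve. Retain the pair with good separation and near-blank controls. PAb240 generally gives much less signal but far better discrimination. Recombinant aggregates tend to rank the detectors in the opposite order and should serve only as a positive control.

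Interpretation requires some restraint. Unfolded monomers can contribute, other brain tumours can raise the reading, and the clinical evidence is narrow. Any diagnostic threshold must therefore be confirmed in a separate population.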